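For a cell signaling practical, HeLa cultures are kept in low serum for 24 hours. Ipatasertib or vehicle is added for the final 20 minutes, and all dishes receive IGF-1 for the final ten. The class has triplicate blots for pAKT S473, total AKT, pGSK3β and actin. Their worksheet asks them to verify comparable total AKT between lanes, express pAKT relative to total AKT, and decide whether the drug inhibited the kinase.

**Question 1. Is it fair to expect comparable total AKT in these dishes?**

Yes. That expectation becomes unsafe when cells are exposed to an ATP-competitive AKT inhibitor for many hours, because the amount of AKT can then decline as part of the response. Ipatasertib belongs to that class, but it was present for only 20 minutes. The 24-hour step was serum restriction, which all dishes shared. Drug and vehicle samples should therefore contain essentially the same amount of AKT, and the class can follow the worksheet as written.

**Question 2. Which checks and calculations are needed?**

Begin with an exposure in the detector's linear range and subtract local background from each band. Look across the actin bands to verify even loading. Next, compare total AKT/actin in each treated lane with its control, using the spread among vehicle replicates as a guide to ordinary variation. Investigate and rerun any clear mismatch.

For the acceptable pairs, calculate the change in AKT phosphorylation as (pAKT/total AKT with ipatasertib) / (pAKT/total AKT with vehicle). Calculate the downstream response as (pGSK3β/actin with ipatasertib) / (pGSK3β/actin with vehicle). Do this separately for each replicate, and report the three values with their mean and spread.

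**Question 3. What outcome would show that the kinase was inhibited?**

The downstream value should fall below one by more than vehicle replicates differ from each other. GSK3β is a direct AKT substrate, so its phosphorylation reflects what the enzyme was doing in the cell. The pAKT ratio may rise at the same time, because ATP-competitive inhibitors tend to hold AKT in a phosphorylated state while blocking its activity. With total AKT steady, students can read such a rise as a real increase in the phosphorylated fraction and still conclude from lower pGSK3β that the drug worked.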